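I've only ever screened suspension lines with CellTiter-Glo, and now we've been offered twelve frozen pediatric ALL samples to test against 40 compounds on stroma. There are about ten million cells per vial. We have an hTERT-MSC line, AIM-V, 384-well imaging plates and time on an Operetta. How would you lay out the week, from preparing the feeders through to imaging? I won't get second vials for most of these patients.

I'd run a six-day co-culture with 72 hours of drug exposure, but rehearse it first with an ALL line and, ideally, spare primary or xenograft cells. Use that run to confirm that the feeders last in AIM-V and that your analysis separates the two cell types. Then start with two patients and do the rest in batches of three or four.

Budget on recovering five million live cells per vial. Forty compounds at five tenfold concentrations (typically 1 nM to 10 µM) in duplicate, plus 40 control wells, need 4.4 million cells at 10,000 per well. That is two plates per patient, with one replicate on each and PBS around the edges. Rank the compounds beforehand so you know what to drop if recovery is poor.

Seed separate dishes of MSCs the weekend before. On Tuesday, at about 70% confluence, rinse them with PBS and switch to AIM-V to condition it. Leukemia cells added in fresh medium can peel the feeders into uncountable clumps. Conditioned medium lowers that risk without removing it, so use it for every patient, even after a clean rehearsal.

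On Thursday, seed 2,500 washed MSCs per well in 30 µL AIM-V. On Friday, check the monolayer before touching a vial, then collect and centrifuge the conditioned medium. Thaw quickly, dilute dropwise into warm medium with DNase, spin at 300 g for five minutes and resuspend in undiluted conditioned medium. Gently add 15 µL to the existing 30 µL, confirming these volumes in your rehearsal. Give the cells priority over everything else that day, since they deteriorate while waiting.

On Saturday, check the co-culture wells for holes and clumps, count a few baseline wells on a separate plate, then dose with DMSO matched at 0.1%. Give each plate at least twelve scattered vehicle wells and four with 1 µM staurosporine. Run one drug-treated feeder-only set to catch stromal toxicity. Leave the plates unfed until Tuesday.

On Tuesday, add Hoechst and propidium iodide for 30 to 45 minutes, with anti-CD19 or anti-CD7 if nuclear size alone separates the cells poorly. Don't wash, because you will lose blasts. Image at 10x or 20x, covering the same fields in every well, and check the images before discarding anything.

Report live blast counts relative to vehicle, since CellTiter-Glo would also measure the stroma. Primary ALL often barely divides, so flat vehicle counts are normal and antimetabolites may look weak. Pellet any leftover cells for DNA and RNA.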